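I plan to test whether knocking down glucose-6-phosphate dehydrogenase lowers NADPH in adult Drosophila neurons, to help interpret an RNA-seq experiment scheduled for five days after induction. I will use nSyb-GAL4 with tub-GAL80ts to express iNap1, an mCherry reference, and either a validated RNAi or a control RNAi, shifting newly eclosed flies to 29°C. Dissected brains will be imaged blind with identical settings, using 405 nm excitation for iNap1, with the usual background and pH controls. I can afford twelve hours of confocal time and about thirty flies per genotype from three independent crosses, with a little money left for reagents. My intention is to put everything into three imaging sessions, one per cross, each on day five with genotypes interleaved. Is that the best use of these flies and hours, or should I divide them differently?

Sixty brains in twelve hours gives me twelve minutes each, with ten per genotype in each session. Adding two more time points would leave only about three per genotype, cross and day. An earlier point might catch a dip that later recovers, but my first need is to know the state of NADPH when the RNA is collected. The sensor is also induced by the temperature shift, so early images would probably be dim and the knockdown incomplete.

Which cells will actually supply the signal? Glia should keep their enzyme, but they will not express iNap1, so they cannot dilute the measurement directly. Neurons with strong GAL4 activity should contribute both the most sensor and the most RNAi, which works in my favour. If the worst affected neurons died before day five, I would be imaging the healthier remainder. Extensive death seems unlikely after such a short adult knockdown, though, and those cells would be missing from the RNA-seq too. That gives me no reason to move the day.

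The mCherry reference should account for expression differences, pH is controlled, and interleaving spreads drift across genotypes. Cross and session coincide, but that is harmless when I compare genotypes within each session and have no need to separate those two sources of variation.

The harder outcome would be no difference. The RNAi is validated, but residual protein, malic enzyme or isocitrate dehydrogenase could maintain NADPH. That would be a useful answer, provided I knew the sensor could report a fall. Because iNap1 binds NADPH tightly, it might sit near saturation in these neurons and barely respond to a moderate decrease. Neither my existing controls nor extra days would show that it responds at all. An oxidant such as diamide should drain NADPH and reveal the available signal range, although I still could not exclude a small change. It is cheap and can be applied to brains I have already measured.

I am fairly sure the allocation is right. I will keep all three sessions on day five, one per cross with genotypes interleaved, and finish each by applying diamide to a couple of already imaged brains per genotype.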